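Anyone isolating nuclei might assume that good histone recovery means the other chromatin proteins have stayed too. However, the loosely bound regulator YAP1 washes out during preparation and then appears mostly soluble. A firmly held control cannot vouch for a component that is more easily dislodged.

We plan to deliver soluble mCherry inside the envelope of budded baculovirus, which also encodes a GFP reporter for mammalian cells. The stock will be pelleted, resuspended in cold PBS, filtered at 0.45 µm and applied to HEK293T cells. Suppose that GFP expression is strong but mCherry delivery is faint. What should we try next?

Two components with unequal security pass through the same processing, so one can be lost while the other signals success. The genome, protected in its nucleocapsid, resembles the histones, and free mCherry resembles YAP1. Blaming poor packaging could send us off to rebuild a sound construct. Crosslinking rescues YAP1, but a delivery particle must remain functional, so here we change the handling.

Filtering concentrated baculovirus can severely reduce protein delivery while hardly affecting titre, probably because the loose envelope shears. Make a fresh batch, clarify at 4,000 × g for 10 minutes, and filter only the dilute supernatant through 0.45 µm PVDF. Pellet in sterile tubes at 80,000 × g for 90 minutes, resuspend gently and aliquot aseptically. Compare it with a refiltered test portion at equal, non-saturating transducing units, reading mCherry at 4–8 hours and GFP at 24.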